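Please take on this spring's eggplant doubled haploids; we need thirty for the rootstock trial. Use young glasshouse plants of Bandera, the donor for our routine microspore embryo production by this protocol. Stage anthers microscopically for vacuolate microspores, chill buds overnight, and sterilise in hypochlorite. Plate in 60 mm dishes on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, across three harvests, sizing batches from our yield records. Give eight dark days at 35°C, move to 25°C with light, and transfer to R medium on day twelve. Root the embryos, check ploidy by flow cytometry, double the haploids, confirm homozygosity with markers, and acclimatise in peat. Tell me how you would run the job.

The microspores have to be responsive when the inducing treatment reaches them, so I first considered what happens between picking and induction. Overnight chilling should slow their development considerably, and the closed bud shields them from hypochlorite. Once plated, they sit behind a thick anther wall and may keep maturing while the hormones diffuse inward. That could argue for younger anthers with an unfamiliar donor. However, you already obtain microspore embryos from Bandera with this staging, so any delay is built into your yields.

Eight dark days at 35°C on high sucrose and strong growth regulators looks harsh, but that stress helps divert microspores from pollen development into embryogenesis. Prolonged exposure to 2,4-D could favour callus, and the transfer on day twelve limits it. I see no reason to soften conditions that work for this genotype.

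The anther wall receives the same hormones and could regenerate diploid copies of the donor. Flow cytometry alone would not distinguish those from spontaneously doubled haploids, but markers at loci heterozygous in Bandera will, and your plan includes the homozygosity check. Plants first identified as haploid and then doubled have an even clearer origin.

The remaining risk is falling short of thirty, because embryos can fail to root, doubling can be incomplete, and plantlets lose water quickly when first moved into peat. These are ordinary losses for a routine protocol, and your own records are the best guide to batch size. Young donors and three harvests also limit the damage from a poor spell in the glasshouse.

I would run the job as written, from staging through the three harvests to doubling, marker confirmation and acclimatisation. I am fairly confident it will give true doubled haploids, and somewhat less certain of the exact number, since response varies with the season.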